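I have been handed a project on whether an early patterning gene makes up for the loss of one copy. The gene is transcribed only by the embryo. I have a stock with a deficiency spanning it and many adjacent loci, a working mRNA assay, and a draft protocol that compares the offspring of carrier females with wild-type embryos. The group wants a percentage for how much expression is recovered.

As drafted, this changes the mother along with the copy number. Her missing genes could alter the egg and push zygotic expression up, and I might mistake partial recovery for full recovery.

I'll therefore pass the deficiency through each parent in parallel. My headline figure will come from carrier fathers mated to the same kind of females that produce my controls. With R as mean one-copy signal over mean two-copy signal, the percentage is 100 × (2R − 1). Little is known about how often the mother matters, so I'll compare directions and show both if they differ.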